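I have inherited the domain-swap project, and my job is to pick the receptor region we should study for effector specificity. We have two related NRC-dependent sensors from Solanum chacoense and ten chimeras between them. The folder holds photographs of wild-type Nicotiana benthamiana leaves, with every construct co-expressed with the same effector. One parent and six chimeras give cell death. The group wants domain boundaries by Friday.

Before I draw boundaries, I need to know what the death depends on. Every photographed patch contains effector. A sensor moved between species can set off N. benthamiana's NRCs by itself, so I could be mapping a helper mismatch and calling it specificity.

I will express all twelve constructs alone in wild type and nrc2/3/4. If wild type stays healthy, the existing scores are usable. If constructs kill only wild type, I need different helpers. Recloning behind a weaker promoter might leave the same problem, and adding a helper to wild type would remove nothing.

In that case, I will try S. chacoense NRCs in the knockout, alone and with each construct. I want one that is quiet throughout but still supports a known sensor and effector pair. I cannot assume one exists, because the evidence for helper replacement is limited and chimeras can be intrinsically autoactive.

Then I will co-deliver construct, helper and effector at a starting OD600 of 0.2, beside matching patches without effector, and score on day three. Only constructs with clean controls will inform the boundaries. Friday may have to slip.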